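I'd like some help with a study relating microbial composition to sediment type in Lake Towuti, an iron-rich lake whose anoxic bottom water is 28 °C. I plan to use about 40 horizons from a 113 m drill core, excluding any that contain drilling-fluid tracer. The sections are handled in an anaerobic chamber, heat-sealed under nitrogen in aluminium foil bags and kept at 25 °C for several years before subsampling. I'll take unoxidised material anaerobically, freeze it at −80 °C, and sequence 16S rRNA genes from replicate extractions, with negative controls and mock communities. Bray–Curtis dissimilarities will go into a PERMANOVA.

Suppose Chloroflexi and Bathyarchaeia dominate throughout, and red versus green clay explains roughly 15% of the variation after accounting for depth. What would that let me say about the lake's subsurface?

Let's start with the years in the bag, since we need the DNA to represent the sediment as it was buried. Cells can grow and die at 25 °C, and if red and green clays supported different growth, storage could even create a clay effect. For that to drive Bray–Curtis distances, though, a substantial share of the abundant community would have to be replaced.

What would fuel that replacement? We have kept the sediment dark, anoxic and close to the lake's temperature, with no added food. The cells still face the same old organic matter and poorly reactive iron minerals, on which biomass turnover plausibly takes decades to centuries or longer. Decompression and cutting may stimulate some activity, especially at surfaces, but we are selecting unoxidised material. A leak or a serious bloom would also tend to favour opportunistic Proteobacteria or Firmicutes. Instead, we see Chloroflexi and Bathyarchaeia throughout, as expected in energy-starved sediment. That does not prove that proportions stayed fixed, but it makes wholesale replacement unlikely. Any samples frozen at drilling would let us measure the remaining drift.

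We should also ask whether neighbouring horizons resemble each other simply because they share a bed. If we had only one red and one green interval, that could explain the result. With repeated alternations and depth already in the model, it is much less likely, provided our permutations respect that structure.

So we can reasonably say that Towuti's sampled subsurface is dominated, in relative 16S abundance, by typical deep-sediment lineages, and that clay type has a modest association with composition beyond depth, accounting for roughly 15% of the variation. This fits depositional conditions leaving a lasting imprint. We should report the storage history, and we cannot tell from these data which organisms are active, or whether the clays select them today or preserve different founding communities.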